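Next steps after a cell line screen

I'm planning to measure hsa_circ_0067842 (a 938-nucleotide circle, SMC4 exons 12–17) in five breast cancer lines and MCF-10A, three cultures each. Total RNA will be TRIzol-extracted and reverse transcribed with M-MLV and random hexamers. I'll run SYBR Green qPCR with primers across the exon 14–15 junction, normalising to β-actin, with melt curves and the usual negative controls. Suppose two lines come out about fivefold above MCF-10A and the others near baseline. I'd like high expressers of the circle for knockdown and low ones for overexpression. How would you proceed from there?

I would repeat the screen with divergent primers across the back-splice, where exon 17 joins exon 12, before choosing any lines. Your random-primed cDNA can be reused.

The exon 14–15 junction is present in ordinary SMC4 mRNA as well as in the circle, and random hexamers copy both. Linear host transcripts usually far outnumber their circles, and SMC4 tends to rise with proliferation, so the fivefold difference could be entirely mRNA. A line near baseline could even contain the most circle. Melt curves and negative controls cannot separate the two, because the amplicons are identical.

Sanger-sequence the new product to confirm the junction. Check that it survives RNase R while linear SMC4 is depleted, and that it is absent from genomic DNA and no-RT reactions, which addresses the less likely possibility of a rearranged gene or a linear RNA carrying that junction. Then rank the lines again, taking the highest for knockdown with back-splice siRNAs and the lowest for overexpression.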